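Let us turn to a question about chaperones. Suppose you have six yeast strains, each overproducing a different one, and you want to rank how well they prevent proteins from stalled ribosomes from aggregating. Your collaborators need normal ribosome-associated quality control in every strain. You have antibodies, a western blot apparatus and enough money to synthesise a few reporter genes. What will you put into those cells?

Most people would choose GFP, remove its lysines and add rare arginine codons. That permits Rqc2's alanine-threonine tails, but lysine-free GFP accumulates poorly, and plain extracts may show no aggregates. Every chaperone would then look protective.

You need a carrier that tolerates losing its lysines. Take HA-tagged, lysine-free Protein A ZZ, and stall it at an mRNA end cut by a hammerhead ribozyme. Keep both features, because their individual contributions are unresolved. Check that its stop-codon control is about as abundant as the lysine-containing equivalent. Rank chaperones only after the empty-vector strain shows a slow aggregate smear.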